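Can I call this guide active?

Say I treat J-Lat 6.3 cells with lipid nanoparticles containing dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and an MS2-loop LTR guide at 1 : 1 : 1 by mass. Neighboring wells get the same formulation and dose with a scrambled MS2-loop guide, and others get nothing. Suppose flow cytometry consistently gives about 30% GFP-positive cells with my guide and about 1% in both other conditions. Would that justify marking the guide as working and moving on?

The detail that settles this is that your scrambled wells get the same formulation at the same dose and still look untreated. With those readings, your guide works.

An equal-mass mix in J-Lat cells would catch a specialist's eye because excess MPH can drive the LTR reporter without a targeting guide. Someone who compared that mix only with untreated cells could overrate a guide or accept an inactive one. If a scrambled guide did raise GFP, MPH would be the first ingredient to reduce.

Your comparison already accounts for that possibility. Whatever the MPH, the lipid or the RNA load can do without targeting, it has the same opportunity to do in the scrambled wells. The guide's targeting sequence is the only difference, so the gap of about 29 percentage points belongs to it. You don't need to repeat the experiment with less MPH to believe that, and changing a mix that behaves this cleanly could cost you potency.

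Mark the guide as working, keep your 1 : 1 : 1 formulation, and move on.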